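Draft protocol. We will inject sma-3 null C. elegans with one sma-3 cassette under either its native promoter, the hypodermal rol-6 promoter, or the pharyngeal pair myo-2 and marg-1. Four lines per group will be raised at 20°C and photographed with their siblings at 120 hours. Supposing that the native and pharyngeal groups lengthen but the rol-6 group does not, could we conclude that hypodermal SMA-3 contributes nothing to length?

Comments. That conclusion lets one driver, tested in isolation, speak for a whole tissue. A negative of this kind can also mean that the protein was poorly supplied, or that its effect shows only when another tissue is restored.

Here the driver comes from a collagen gene. Both rol-6 and dpy-7 can function in the hypodermis yet give no Smad rescue alone, possibly because their output cycles with molting. You could thus credit the pharynx with everything and miss a real hypodermal contribution. Not every laboratory sees such failures, so find out with these additions:

1. Make elt-3 your primary hypodermal driver, using the same cassette and allele. Expect only partial rescue.
2. Co-inject the rol-6 construct with both pharyngeal constructs, keeping the pharyngeal doses unchanged.
3. Calculate each line's percentage gain over siblings, and compare the combination with the pharyngeal pair alone.
4. Read either elt-3 rescue or extra length in the combination as evidence that the hypodermis can contribute.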